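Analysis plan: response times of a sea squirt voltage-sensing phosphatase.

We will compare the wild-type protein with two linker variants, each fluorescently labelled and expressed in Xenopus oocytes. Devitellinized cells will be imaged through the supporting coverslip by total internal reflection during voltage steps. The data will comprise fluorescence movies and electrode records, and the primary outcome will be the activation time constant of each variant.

We will fit only recordings made on a hydrated, conductive cushion, because membrane lying against bare or albumin-blocked glass can charge slowly enough to conceal differences between variants. Clean coverslips will receive polyethylenimine (molecular weight about 750,000, about 8.6 mg/mL in saline) for 30 minutes, followed by saline rinsing without drying. Though positively charged, it holds the membrane off the glass within imaging range. Since its speed limit is uncertain, we will measure local charging with di-8-ANEPPS and report time constants as unresolved unless they are several times longer.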